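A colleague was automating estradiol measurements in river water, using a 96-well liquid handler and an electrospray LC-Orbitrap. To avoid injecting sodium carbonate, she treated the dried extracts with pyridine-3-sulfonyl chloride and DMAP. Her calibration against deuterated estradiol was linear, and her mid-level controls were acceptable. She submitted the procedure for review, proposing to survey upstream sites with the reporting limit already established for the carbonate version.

The old reporting limit cannot be carried over. With this sulfonyl chloride, DMAP can be expected to give somewhat less than half as much derivative as carbonate, which raises the limit two- to threefold if noise stays constant. Her controls pass because the deuterated standard loses yield along with the analyte. The loss happens in the well, so it applies to an Orbitrap just as it does to a triple quadrupole.

She should change to quinuclidine, which can equal carbonate with either this reagent or dansyl chloride. Switching to dansyl chloride while keeping DMAP would still forfeit roughly a third of the product. DMAP remains a reasonable choice for a different tag, the activated aryl fluoride MPDNP-F.

I recommend the following revision.

1. Dispense the sulfonyl chloride and an acetonitrile solution of quinuclidine free base onto the dried extracts. Allow enough base to take up the liberated HCl, and an additional equivalent for a hydrochloride reagent.
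2. Seal the plate and begin with 15 minutes at 60 °C, treating these dansylation conditions as provisional.
3. Test several base concentrations and times in replicate wells of spiked river extract, and select a setting on the plateau.
4. Include carbonate wells holding the same amount of estradiol, since a plateau does not establish good yield. Give both sets the same desalting.
5. Compute 100 × (area with quinuclidine)/(area with carbonate) from uncorrected product peaks. The target is about 100%.
6. Look for ion suppression by infusing preformed derivative after the column while a reaction blank runs.
7. Route the early-eluting base to waste, and measure a new quantification limit in river matrix.

This advice rests on limited evidence for estradiol alone, which makes her carbonate wells essential. Even agreement with them would not prove that all the estradiol reacted. To claim that, she would need to measure the unreacted hormone.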